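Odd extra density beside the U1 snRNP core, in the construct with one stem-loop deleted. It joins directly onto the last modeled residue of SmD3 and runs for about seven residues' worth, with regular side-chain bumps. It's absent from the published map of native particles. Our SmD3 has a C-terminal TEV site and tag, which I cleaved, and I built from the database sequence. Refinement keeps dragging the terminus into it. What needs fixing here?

Your model's sequence most likely needs extending to include the TEV scar. TEV cuts near the end of its recognition site, so a C-terminal tag leaves six residues behind, plus any linker. That fits the length, the continuity and the absence from native particles. Refinement is dragging the terminus because it has no other atoms to fill that density.

1. Translate your plasmid's sequencing read through to the cleavage position, and use that as the SmD3 reference.
2. Check that your last modeled residue really adjoins the linker or site. SmD3 has a flexible native tail, so if your construct has unmodeled residues in between, try those first.
3. Refit the displaced terminus in Coot, remove its terminal OXT atom if present, and extend the chain. The scar's neighboring aromatic residues should help set the register.
4. Rerun real-space refinement, keeping only residues the density supports. The original terminus should now stay put with sensible geometry.

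If the side chains don't fit convincingly, intact mass spectrometry will confirm what your cleaved protein contains, and you can leave ambiguous side chains truncated.

At deposition, supply the full construct sequence and annotate the scar as an expression tag remnant. There's no reason to attribute this density to the stem-loop deletion, though I'd mention any contact it makes with RNA or a neighboring subunit that you're interpreting.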